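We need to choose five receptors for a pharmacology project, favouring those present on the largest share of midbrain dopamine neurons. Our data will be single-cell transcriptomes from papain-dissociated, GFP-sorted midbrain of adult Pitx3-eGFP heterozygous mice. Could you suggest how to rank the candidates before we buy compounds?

A quick ranking across all green cells could favour receptors on uncommon or non-dopaminergic cells. Transporter-low cells can constitute over half of these data, versus an estimated tenth in tissue, and about half of those sequenced lack dopamine markers.

Classify clusters with Slc6a3, Nxph4, Gad2 and Th, and retain those expressing Th. Their sizes can still mislead, so count the retained subtypes in age-matched sections. For each receptor, multiply its detection rate in each subtype by that subtype's share of dopamine neurons in tissue, then sum. Shortlist from that ranking.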